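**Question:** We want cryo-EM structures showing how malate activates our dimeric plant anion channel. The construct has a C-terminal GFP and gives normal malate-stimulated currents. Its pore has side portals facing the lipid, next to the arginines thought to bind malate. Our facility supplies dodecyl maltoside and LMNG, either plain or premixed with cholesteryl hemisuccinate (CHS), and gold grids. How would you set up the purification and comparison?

**Best answer:** Most people would query the GFP, but your normal currents show that it permits activation.

I'd think harder about the premix, because it puts a helper molecule around the protein at every step. At high local concentration, even a poor binder can fill a cavity and stop a structure from switching. Materials scientists meet this when they pressurise porous crystals with nitrogen: the gas is there only to push, yet some probably stays in the pores and blocks the transition being measured.

Your portals offer CHS a similar way in. With its sterol wedged there, its succinate can occupy the malate-binding arginines, apparently keeping the pore plugged with lipid. You could get two matching structures and decide that malate does nothing without voltage. Competition is inferred from just one channel, but extra malate is no insurance, since CHS collects in micelles.

So use the plain detergents, extracting in dodecyl maltoside and exchanging into LMNG. Check that the protein stays well behaved, then freeze it with and without 10 mM malate. Run focused classification on the pore and portals without twofold symmetry, which would blur asymmetric lipids. Process both datasets equally thoroughly, and compare lipid density and side chains even where the backbones overlap.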